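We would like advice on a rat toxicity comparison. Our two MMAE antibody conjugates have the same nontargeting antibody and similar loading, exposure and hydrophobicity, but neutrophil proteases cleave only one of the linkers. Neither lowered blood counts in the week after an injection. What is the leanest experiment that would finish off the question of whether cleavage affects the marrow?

Save on interim necropsies, but pay for four doses. Your matching removed the apparent driver of acute differences, and any harm from cleavage probably needs longer to accumulate, so the question remains open.

Treat five rats per arm intravenously with vehicle or conjugate on days 1, 8, 15 and 22, using 10 mg/kg for roughly four drugs per antibody. Compare neutrophils and reticulocytes before the last dose and on day 29, then examine sternal and femoral marrow. Late divergence would implicate cleavage. Evidence is sparse and the minimum course is unknown, so complete it.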